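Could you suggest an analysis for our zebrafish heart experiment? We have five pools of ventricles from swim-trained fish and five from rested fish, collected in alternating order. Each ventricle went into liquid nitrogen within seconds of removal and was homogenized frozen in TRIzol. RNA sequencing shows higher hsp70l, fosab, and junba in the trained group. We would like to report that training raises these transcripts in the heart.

A standard comparison will do. These genes become suspect when living cells spend time being dissociated, since they can be induced even on ice. Your ventricles were frozen immediately and then lysed, leaving no such interval, so you do not need to label new RNA.

Analyze the raw counts in DESeq2, treating each pool as one replicate and including collection day if it varied. Check that the replicates agree, and report fold changes with adjusted p-values. If the increases hold, describe them as higher expression in the ventricles of trained fish.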